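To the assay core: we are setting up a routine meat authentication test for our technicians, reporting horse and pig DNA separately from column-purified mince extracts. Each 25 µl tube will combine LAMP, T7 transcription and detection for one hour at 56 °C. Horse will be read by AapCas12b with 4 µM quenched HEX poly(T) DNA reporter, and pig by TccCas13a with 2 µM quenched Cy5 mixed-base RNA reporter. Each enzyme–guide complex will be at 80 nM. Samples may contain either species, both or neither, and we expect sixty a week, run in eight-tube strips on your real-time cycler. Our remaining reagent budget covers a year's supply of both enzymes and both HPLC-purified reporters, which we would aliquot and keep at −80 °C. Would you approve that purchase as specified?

The purchase depends on the reactions working together and on each colour reporting only its own species. Both Cas enzymes are thermostable and suit 56 °C, and LAMP can run there, although below its usual optimum. Ordinary T7 polymerase would not tolerate that temperature, but thermostable versions exist, so this does not count against the items being ordered. Column purification should remove most haem and fat, and HEX and Cy5 are well separated optically.

The reporters are also nucleic acids present at micromolar concentrations. Poly(T) could pair with a poly(A) reporter, but should have little affinity for a mixed-base one. The abundant LAMP products and transcripts may compete with the reporters for cleavage, although that would mainly slow the signal without changing its meaning.

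Each reporter is also exposed to the other enzyme. Cas13a cleavage depends on the ribose 2′ hydroxyl, so the DNA reporter should be safe. The reverse is less secure. Cas12 enzymes prefer single-stranded DNA, but that preference is not absolute across the family, and collateral cleavage can extend to RNA. Here, up to 80 nM activated AapCas12b would share a tube with 2 µM RNA reporter for much of an hour. The 4 µM poly(T) should compete strongly at first, but that protection fades as it is consumed. Whether enough RNA would be cut to matter cannot be determined from the specification, and findings on such interference in one tube vary between laboratories.

If it were, a sample containing only horse would read as horse plus pig. Because mixtures are legitimate results, the error would look credible, and no-template controls would stay clean. The design may well work, but committing the entire remaining budget would leave no money to replace an unsuitable reporter.

Approval should therefore cover only pilot quantities for now. These should be run in the complete reaction for the full hour on strong horse-only, pig-only, mixed and negative extracts, with the year's order released once both targets are detected and each single-species sample leaves the other channel at baseline. Cross-cleavage remains an unproven risk, but confidence is high that this short trial is worth the delay.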